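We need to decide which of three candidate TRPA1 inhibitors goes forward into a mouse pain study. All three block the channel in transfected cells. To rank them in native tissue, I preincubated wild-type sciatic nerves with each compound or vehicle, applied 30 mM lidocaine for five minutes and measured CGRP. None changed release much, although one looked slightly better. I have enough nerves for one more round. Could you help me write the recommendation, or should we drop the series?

A recommendation from these data could discard a good inhibitor or promote the wrong one. At 30 mM lidocaine, even deleting TRPA1 and TRPV1 together can leave CGRP release looking normal. Intact nerves secrete less than they do at 10 mM, and another mechanism, supplied partly by internal calcium stores, comes into play. The channels may still contribute, but a perfect inhibitor could appear useless.

Put your remaining nerves into a repeat at 10 mM, where full loss of TRPA1 should remove about nine tenths of the response or more.

1. Prepare carbogen-gassed synthetic interstitial fluid with 1.5 mM calcium. For the stimulus, add lidocaine hydrochloride at 2.89 mg/mL if it is the monohydrate, or 2.71 mg/mL if anhydrous. Confirm pH 7.4.
2. Randomise fresh nerves among vehicle and the three compounds, aiming for about eight per group from different mice.
3. Wash them for 30 minutes at 32°C.
4. Collect five-minute fractions at 32°C in buffer, buffer, lidocaine and buffer. Keep compound or vehicle present before and during stimulation. Stimulate only once, since responses can desensitise.
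5. Assay CGRP by ELISA and subtract the second fraction from the third.
6. Compare each compound with vehicle by Mann–Whitney test, allowing for three comparisons. Calculate percentage inhibition as 100 × (1 − median treated response ÷ median vehicle response).

If any tissue is spare, confirm that calcium-free buffer suppresses the response. Persistent release would suggest a route other than calcium influx.

Base the ranking on the new inhibition values and their uncertainty, leaving out the first round. Advance a compound that clearly suppresses release, and treat overlapping candidates as tied. Check its selectivity separately, because blocking TRPV1 would produce much the same result. Reconsider the series only if all three fail while vehicle nerves respond strongly.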